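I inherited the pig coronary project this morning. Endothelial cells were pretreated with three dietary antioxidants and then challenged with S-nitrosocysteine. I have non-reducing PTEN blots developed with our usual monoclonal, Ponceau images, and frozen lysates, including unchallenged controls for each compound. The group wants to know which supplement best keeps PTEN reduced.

Scoring the oxidized band's share could make a useless supplement look protective, because PTEN oxidized this way can largely escape the antibody. I'll rank by percent reduced-band loss, 100 × (1 − challenged/unchallenged), normalizing each band to Ponceau and never to combined PTEN.

I don't know that pig cells behave this way, so I'll incubate separate aliquots with vehicle, 20 mM ascorbate or 20 mM DTT. If DTT brings the band back, the protein was there all along. If ascorbate fails despite reducing a known S-nitrosothiol, I'll favor a disulfide.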